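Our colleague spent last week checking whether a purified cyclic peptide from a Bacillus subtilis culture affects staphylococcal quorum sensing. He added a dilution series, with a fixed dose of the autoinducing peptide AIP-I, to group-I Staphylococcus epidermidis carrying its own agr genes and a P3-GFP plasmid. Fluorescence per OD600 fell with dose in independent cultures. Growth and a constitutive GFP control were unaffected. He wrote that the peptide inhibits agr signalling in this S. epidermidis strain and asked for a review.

The cells producing the fluorescence are S. epidermidis, the same species named in his conclusion. B. subtilis only supplied the peptide.

That matters because extra caution is needed when B. subtilis houses the staphylococcal receptor AgrC and its regulator AgrA. In that arrangement, peptides that inhibit natively can switch the reporter on when given alone, and background AgrA activity can leave only about a doubling between vehicle and full stimulation. Both the direction and the size of an effect then need checking in the native species. His measurement was already made there, so it can be read at face value.

His controls also make poor growth or general interference with GFP unlikely explanations. He should finish the usual analysis by subtracting blanks, dividing fluorescence by OD600, and expressing each dose as a percentage of the wells given AIP-I plus vehicle. He can then fit an inhibition curve and report the IC50, its uncertainty and the AIP-I concentration used. His conclusion stands as written.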